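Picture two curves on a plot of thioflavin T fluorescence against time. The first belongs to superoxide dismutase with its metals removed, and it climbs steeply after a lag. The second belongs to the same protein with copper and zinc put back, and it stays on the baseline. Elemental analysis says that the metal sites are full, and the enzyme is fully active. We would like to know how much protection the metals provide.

Curves like these come from mixing stripped protein with copper salts, usually in air. During that step, copper can catalyze permanent oxidation of free cysteines while leaving metal content and activity intact. Such protein may refuse to aggregate even where enzyme metalated inside cells does. Metals probably do protect, but our plot could exaggerate how much.

So we need two things. First, we count thiols in apo, reconstituted and as-isolated enzyme. Give 0.5 mg/ml protein three hours with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, at pH 7 and 37 °C. On an SDS gel, fewer upward shifts than in the as-isolated lane mean lost thiols.

Second, we bypass or undo the reconstitution. Run the reconstituted enzyme where as-isolated enzyme aggregates, for example shaken with a Teflon bead at 37 °C in 0.1 M TCEP, pH 7. Then strip it and repeat.

Preserved thiols and returning aggregation let us credit the metals. Failing that, compare as-isolated with apo, stating measured occupancy. And remember that oxidation has only been correlated with the block.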